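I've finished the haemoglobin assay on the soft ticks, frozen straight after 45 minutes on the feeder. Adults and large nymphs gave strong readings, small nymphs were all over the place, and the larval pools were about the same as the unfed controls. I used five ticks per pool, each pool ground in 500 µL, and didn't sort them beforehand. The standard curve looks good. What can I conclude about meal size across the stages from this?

You can conclude that adults and large nymphs took up blood, but you can't yet compare meal sizes, because unsorted pools mix how many fed with how much each took.

1. For adults and large nymphs, subtract stage-matched unfed controls and report mean intake per tick offered blood.

2. The small nymphs' scatter most likely reflects different numbers of feeders per pool.

3. Larval intake was below detection. Either 500 µL diluted it too much or they didn't feed (moubata larvae never do, and tholozani larvae seem too small for membranes).

Next time, record the proportion engorged under the scope and assay only those, individually where possible. Try 10 to 20 fed larvae in 50 to 100 µL, with matching unfed pools. Make standards from the same blood in unfed homogenate to convert readings to microlitres.

If yours are tholozani, try immersing larvae overnight in heparinized cattle blood at 35°C (five per 100 µL), washing well before assaying. Intake may not be comparable with membrane feeds.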